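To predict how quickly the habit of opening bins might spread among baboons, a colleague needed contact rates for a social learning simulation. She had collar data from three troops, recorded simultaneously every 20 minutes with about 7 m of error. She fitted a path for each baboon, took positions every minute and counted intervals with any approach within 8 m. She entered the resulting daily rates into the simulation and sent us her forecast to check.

The 8 m contact distance is barely larger than the collar error, in animals that travel together all day. Paths fitted individually can drift a few metres from their fixes and stay there, erasing a troop-mate contact for all twenty minutes. Her network could thus gain rare bridges between troops while losing more weight inside them. The forecast would then let the habit reach more troops but spread too slowly within each.

We asked her to rebuild the daily rates from the raw fixes and match them to her interval rates, one pair at a time. She should count links created, removed, strengthened and weakened, both inside and across troops, and check how far apart the paths lie when the collars recorded contact.

If troop-mate contacts have been erased, she should run the simulation on both networks and present both forecasts, repeating with 5 and 15 m thresholds. The fitted paths remain useful for locating possible meetings between troops. Neither network is ground truth, so conclusions that change between them should be reported as unresolved.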